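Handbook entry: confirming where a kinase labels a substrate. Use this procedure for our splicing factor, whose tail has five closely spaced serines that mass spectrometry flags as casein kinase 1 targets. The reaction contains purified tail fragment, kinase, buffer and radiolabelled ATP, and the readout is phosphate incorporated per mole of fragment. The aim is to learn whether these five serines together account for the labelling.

A hasty reading could mistake underloading for lost phosphorylation.

1. Change all five serines to alanine, since any left could accept phosphate. Subsets are needed from the outset in release experiments, where extra substitutions may loosen binding and hide retention. This assay measures labelling of an isolated fragment, so the full mutant is enough.
2. Run equal amounts of mutant and wild type, with a no-kinase control to establish background.
3. Normalise to stained protein to correct for loading. Mutant signal near background supports assigning the labelling to these serines.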